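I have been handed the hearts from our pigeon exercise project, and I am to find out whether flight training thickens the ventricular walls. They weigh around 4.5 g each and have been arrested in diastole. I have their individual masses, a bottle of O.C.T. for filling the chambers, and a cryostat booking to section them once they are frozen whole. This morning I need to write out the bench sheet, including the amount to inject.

A wall that holds at the bench can still split during freezing, probably because the medium expands as the muscle stiffens. Even one stroke volume can tear the right ventricle, so I should not imitate natural filling. I only need visible cavities.

I will give each ventricle half the predicted stroke volume, or 0.5 × 0.175 × M^1.05 mL for a heart of M grams. For mine, that means about 0.42 mL. The fraction is provisional, so I will freeze and section spares, lower it if they tear, and then treat both groups alike.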